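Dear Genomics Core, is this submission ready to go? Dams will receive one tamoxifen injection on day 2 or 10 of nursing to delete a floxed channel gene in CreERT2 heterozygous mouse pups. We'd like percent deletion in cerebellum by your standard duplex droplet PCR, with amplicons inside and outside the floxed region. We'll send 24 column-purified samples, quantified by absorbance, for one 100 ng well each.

Absorbance can misjudge DNA input, but your two amplicons share a well, so modest loading errors cancel.

However, you are asking one assay range to cover animals treated at different ages. Responses can shift sharply during development, leaving one group beneath the detection limit. For Pkd1 in kidney, measured deletion by this route slides from about 30% to about 1% over your interval, outpacing growth for reasons still unknown. Cerebellum may not follow suit, but if it does, our noise of some 4 to 6 percentage points would make your late samples look uninduced.

Please send a pilot first, covering both days and untreated controls, so that we can measure your channel locus at each. We should add a calibrated recombined-junction assay at both ages, as leftover circles of excised DNA can make the duplex understate deletion. For day 10, assume 1% or less, and supply enough DNA for us to merge wells until we reach 100 positives.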